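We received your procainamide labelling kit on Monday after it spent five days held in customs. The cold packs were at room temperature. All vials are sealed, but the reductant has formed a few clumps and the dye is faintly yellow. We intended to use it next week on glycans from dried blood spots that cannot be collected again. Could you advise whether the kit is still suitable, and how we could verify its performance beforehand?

The kit may well still work, but please do not use it on your irreplaceable samples until it has passed a test. Five days at room temperature is unlikely to harm sealed procainamide, and a faint yellow tint alone is not usually a concern. The reductant is less certain, because clumping can indicate moisture uptake and loss of activity. The safest course is to arrange fresh reductant or a replacement kit now. Please send us the lot number, shipping details and photographs of the vials.

Meanwhile, store the kit as labelled, dry and away from light, and let the vials reach room temperature before opening. Handle the reductant in a fume hood, particularly if it is sodium cyanoborohydride, which can release hydrogen cyanide with acid. Reject it if it is wet, sticky or will not dissolve as the protocol describes.

To verify performance, label a known glycan sample in triplicate, at the lowest amount you expect from your spots, alongside a reagent blank. Glycans released from a volunteer's dried blood spots are ideal, as they match your matrix and include sialylated species. Follow the kit protocol, typically one hour at 65 °C, and if possible label the same material with fresh reagents in parallel.

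Compare absolute fluorescence areas as well as relative proportions, because a weak reductant can give a normal-looking profile at much lower intensity. Reasonable working criteria are total signal within about 20% of the fresh control or your historical results, major peak proportions with CVs below about 5%, and no interfering peaks in the blank. If signal is low, repeat with fresh reductant, and replace the whole kit if that does not restore it.

If the kit passes, prepare fresh labelling solution on the day from unopened vials, and label only half of each released sample initially. If any doubt remains, wait for the replacement, as the spots will keep frozen with desiccant.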